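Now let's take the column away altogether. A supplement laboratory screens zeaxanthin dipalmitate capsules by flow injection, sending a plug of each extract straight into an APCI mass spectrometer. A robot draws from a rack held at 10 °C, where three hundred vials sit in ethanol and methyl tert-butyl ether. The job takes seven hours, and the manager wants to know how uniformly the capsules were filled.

Turn that rack up to 20 °C before you load anything. Then deal with oxidation chemically, by putting 0.1–0.2% butylated hydroxytoluene in your extraction solvent.

Why give up the cold? Because, column or no column, you are counting on the ester staying dissolved. This one is so apolar that cooling can cost you something like ten percent an hour, ether and all. Identical capsules could look twofold different, and you would blame the filling machine. We think the ester slowly crystallizes, though that hasn't been shown directly, and your rate may differ.

So check. Inject your strongest vial immediately and every hour for seven hours. Fit a line to area against time. A hundred times the slope, divided by the intercept, is your percent drift per hour.

If it slopes down, don't rush to clean the ion source. Falling absorbance at 450 nm points back to the vial. Mix it at room temperature and inject again. If the signal returns, use a warmer rack or a more dilute extract.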